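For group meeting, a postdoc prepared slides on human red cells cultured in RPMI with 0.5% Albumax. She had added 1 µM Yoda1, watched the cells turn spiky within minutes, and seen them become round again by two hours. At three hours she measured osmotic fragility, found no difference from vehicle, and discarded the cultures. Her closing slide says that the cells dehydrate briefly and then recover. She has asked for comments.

The experiment probably ended before measurable dehydration began. With this dose and medium, water loss emerges at about 6 hours, so a match with vehicle at 3 hours is expected. Spiky cells appear and round up again ahead of that point, and their shape establishes neither water loss nor recovery.

She should withdraw the conclusion and measure fragility at 0.5, 3, 6 and 24 hours, using about four donors with their own vehicle controls throughout. Cells given 1 µM Yoda1 in saline with 2 mM calcium should be included as a positive control, because they dehydrate within half an hour.

The quantity to plot is ΔC50, the fitted tonicity for half-maximal lysis in treated cells minus that in controls. Her explanation predicts an early negative value that disappears, whereas a delayed response predicts values near zero that later fall. Pellet water, calculated as (wet mass − dry mass)/dry mass and corrected for trapped medium, provides an independent check. That is worth doing, since data on the delay are sparse and small early changes remain possible.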